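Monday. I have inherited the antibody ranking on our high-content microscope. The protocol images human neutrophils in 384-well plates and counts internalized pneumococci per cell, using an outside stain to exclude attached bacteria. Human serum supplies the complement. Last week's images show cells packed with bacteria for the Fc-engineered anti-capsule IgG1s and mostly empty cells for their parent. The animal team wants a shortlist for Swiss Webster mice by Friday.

The microscope tells me that the bacteria are inside, but the counts still depend on whose complement is in the well. Our recipients will supply mouse complement. With that, the parent could fill these cells and protect the animals, so ranking from last week's images could overstate what the engineering gains us.

I need Swiss Webster serum on the selection plate itself. I can keep the human neutrophils and start at 2.5%, going higher only if my positive control is barely above background. A matching block gets 2.5% human serum depleted of IgG and IgM.

Once I have confirmed equal binding, I will run twofold series from 8 µg/mL. Both blocks get no-antibody wells, irrelevant IgG1, and all candidates with their respective serum heated to 56°C for 30 minutes.

I will export raw counts, because scaling to the parent would erase its shift. For each block, I will divide parent concentration by mutant concentration at matching uptake. The mouse block sets my shortlist.

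This effect is known from only one antibody's variants, so I will request parent groups at equal and threefold doses too.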